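When does a standard recipe become a handicap? A chemically modified yeast polysaccharide binds a human immune protein poorly in the usual buffer. Extra calcium partly restores its signal, for reasons still uncertain, while doing nothing for the unmodified form.

Mass spectrometrists, who identify peptides by smashing them, face something similar. Certain highly charged peptides yield their most useful fragments at roughly half the customary collision energy. In each field, some apparent weakness really reflects distance from the right conditions.

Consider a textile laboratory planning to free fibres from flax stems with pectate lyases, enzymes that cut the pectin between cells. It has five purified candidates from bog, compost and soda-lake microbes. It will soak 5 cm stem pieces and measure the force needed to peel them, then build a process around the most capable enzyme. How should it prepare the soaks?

These candidates are also unlike, and the acidity of a common soak would correspond to the fixed calcium or energy. In leaves, pH can decide whether such an enzyme breaks tissue down. Flax may behave similarly, in which case an alkaline soak could eliminate an excellent acid-loving candidate.

The laboratory should measure each enzyme's activity on dissolved polygalacturonate from about pH 3.8 to 10, then dialyze it into its best buffer. Protein and calcium should be equal, and each soak needs an enzyme-free twin, since buffer alone might loosen fibres. Repeating the comparison in one shared buffer should reveal how much the ranking depends on pH.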